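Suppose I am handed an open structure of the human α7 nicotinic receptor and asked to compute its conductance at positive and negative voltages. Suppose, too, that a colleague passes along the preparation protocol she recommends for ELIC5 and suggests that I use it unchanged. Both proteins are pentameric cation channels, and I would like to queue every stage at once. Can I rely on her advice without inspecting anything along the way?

No, I need a check. ELIC5 pinned to its deposited shape conducts properly outward but about fourfold too weakly inward. A microsecond or so without backbone restraints or voltage, followed by restraint to still-open snapshots, repairs inward conductance and more than halves the rectification ratio, while overshooting outward. Restrained α7 also admits ions poorly, so this is my starting point, but its benefit there is unproven, and some pores collapse when freed. I'll relax α7, carry forward only open, hydrated snapshots, and compare both current directions with recordings.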